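A surgeon would naturally assume that a hole in the skull keeps overlooking the same patch of brain. In growing minipigs it does not. Bone remodels and the brain tilts, carrying labelled sites out of view, so that the labelling seems to have failed.

An analyst may likewise assume that any piece of plasma on a blood-separating strip will do. Yet protein recovery peaks beside the red cells, for no known reason, so moving the cut changes the answer. Both need a fixed landmark before their measurements can be compared.

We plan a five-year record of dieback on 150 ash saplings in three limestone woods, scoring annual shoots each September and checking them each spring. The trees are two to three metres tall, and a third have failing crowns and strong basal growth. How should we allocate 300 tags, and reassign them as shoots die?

The tags are our opening and our cut. Placed by convenience, they will migrate to collar sprouts as crowns die, and the woods may appear to recover.

That direction comes from sparse field observations, still unexplained: very vigorous shoots with more than 20 leaves can suffer much less necrosis and mortality than ordinary ones, even on the worst trees.

Since shoots die, the landmark here must be a class of shoot. Tag the terminals of two reachable branches per sapling. Replace dead shoots with ordinary branch shoots, and dead saplings with symptomatic ones. Record origin and leaf count annually, and analyse shoots above 20 leaves separately, or exclude and report them if they are rare.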